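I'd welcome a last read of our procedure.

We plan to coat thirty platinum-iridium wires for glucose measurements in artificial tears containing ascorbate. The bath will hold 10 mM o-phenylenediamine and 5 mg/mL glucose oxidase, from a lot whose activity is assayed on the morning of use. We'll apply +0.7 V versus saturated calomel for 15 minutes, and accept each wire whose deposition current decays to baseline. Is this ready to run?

**Reply**

Most people would ask whether the enzyme has gone off, but your same-day assay covers that.

What concerns me is that you take the end of film growth as proof that the film is loaded. A self-limiting coating stops when the surface is insulated, however little active material it has enclosed.

All thirty wires could thus meet your criterion while carrying scant oxidase. With so little glucose in tears, you might decide that this type of sensor can't reach your range.

I'd settle the monomer concentration first. A 10 mM bath can give some fiftyfold less sensitivity than a 300 mM bath, even though it offers more enzyme per monomer and blocks ascorbate equally well. The explanation is uncertain and laboratories report conflicting trends, so test it with five wires at each concentration.

Calibrate glucose toward saturation, and divide each wire's glucose slope by its hydrogen peroxide slope. Good sensors give about 2%, and a far lower value points to the enzyme. Unless 10 mM proves as good, coat the batch at 300 mM, where you should be able to drop the enzyme to 1 mg/mL.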